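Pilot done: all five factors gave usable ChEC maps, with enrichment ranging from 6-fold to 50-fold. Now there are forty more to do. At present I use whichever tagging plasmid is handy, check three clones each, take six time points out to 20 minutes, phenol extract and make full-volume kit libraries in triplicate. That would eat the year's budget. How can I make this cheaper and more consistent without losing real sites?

Cut the time course first, since libraries drive the cost. Choose one early point from your pilot, probably about 30 seconds, and sequence two independent clones as your replicates. That means 80 libraries instead of 720. Freeze a later point as backup, but late peaks with poor motifs may be nonspecific and need independent validation.

Use one tagging plasmid with a linker of about 33 residues, including 3×FLAG, since short linkers may not reach DNA from some factors. Verify clones by junction PCR and western. Standardize cell density, temperature and calcium timing, and include free MNase and one reference factor in each batch.

Try half-volume library reactions and bead cleanup in plates, checking that short fragments survive. Aim for three to five million pairs each.

Before committing, reanalyze the pilot with one time point, two replicates and downsampled reads, then run your 6-fold factor through the cheaper prep. If sites with strong motifs drop out, keep extra samples for weak factors only.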